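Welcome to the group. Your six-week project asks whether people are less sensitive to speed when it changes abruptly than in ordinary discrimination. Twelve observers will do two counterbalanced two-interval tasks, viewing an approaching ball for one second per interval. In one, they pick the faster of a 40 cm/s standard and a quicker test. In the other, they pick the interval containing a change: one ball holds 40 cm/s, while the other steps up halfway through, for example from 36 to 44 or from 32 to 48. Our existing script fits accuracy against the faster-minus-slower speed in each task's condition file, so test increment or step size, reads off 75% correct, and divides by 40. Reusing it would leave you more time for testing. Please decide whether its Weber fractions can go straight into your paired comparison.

I need the two fractions to mean the same thing before I compare them. Both tasks have two intervals and 50% chance performance, so 75% correct is a matched criterion. Counterbalancing deals with order effects. Dividing by 40 is reasonable too, since it is the standard in one task and the mean speed in the other. Could total distance give away the changing ball? Half a second at 36 and half at 44 covers 40 cm, just like the constant ball, so that cue is controlled.

But centring the step on 40 has another consequence. In ordinary discrimination, faster minus slower is the test's departure from the standard. In the change task, it is twice either half's departure from the standard. For 36 to 44, the script records 8, although the ball is never more than 4 from the constant one. Since the step is always upward, an observer could answer correctly by picking whichever ball finishes faster, without detecting a change at all.

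Would that matter to my conclusion? Suppose, for illustration, that someone needs 44 against 40 to reach 75% and uses final speed in both tasks. The script returns 0.10 for discrimination and 0.20 for change detection. That is a twofold deficit, in the direction of my hypothesis, from identical speed sensitivity. Having only half a second at the final speed might raise the threshold further, but the doubling would arise even without that.

I can't simply declare the half step correct, though. For someone who compares speed before and after the transition, the full step is the real signal, and these conditions do not tell me which strategy people use. The script's number therefore describes the detectable step, but a larger value does not by itself show poorer sensitivity to speed.

I am confident the fractions should not go straight in. I will keep the script for fitting and run the paired comparison with the change thresholds expressed both as the full step and as the departure from 40, which just means halving them. I will claim poorer sensitivity in the change task only if it survives the halving, and otherwise report any full-step deficit as dependent on the cue assumed.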